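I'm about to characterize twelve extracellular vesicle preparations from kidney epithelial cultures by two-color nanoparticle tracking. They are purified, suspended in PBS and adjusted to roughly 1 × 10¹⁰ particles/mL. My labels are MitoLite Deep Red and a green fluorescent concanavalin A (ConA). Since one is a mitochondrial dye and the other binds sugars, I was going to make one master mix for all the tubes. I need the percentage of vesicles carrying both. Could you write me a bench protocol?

The master mix is what catches my eye. Exposing vesicles to both labels at once can leave almost nothing visible in the MitoLite channel, and the double positives vanish with it. Different binding targets offer no guarantee against this. Work as follows.

1. Titrate each label separately, choosing a concentration below saturation that produces no particles in a dye-only blank.
2. Divide one preparation into replicate pilot tubes: unstained, MitoLite only, ConA only, both together and both in succession. Keep volumes, concentrations and each dye's contact time as similar as possible.
3. For successive labeling, put 1 µL of MitoLite working solution into 10 µL of vesicles. **Incubate before any ConA goes in**, at room temperature and away from light. Start with an hour, which is an educated guess.
4. Add 1 µL of ConA working solution, with no wash, and continue until about two hours have passed altogether.
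5. Make up to 1 mL with PBS and acquire scatter, green and deep red readings.
6. Calculate each channel's positive fraction as fluorescent concentration over scatter concentration. **Divide the dual-stain fraction by the single-stain fraction** to obtain retention. Expect to keep roughly two thirds or more for MitoLite and three quarters or more for ConA. If losses exceed replicate spread, prolong step 3 or cut back ConA before running all twelve.
7. Compare scatter sizes and counts with the unstained tube. Larger, fewer particles suggest aggregation.
8. Treat an extra stained aliquot with 0.5% NP-40 for 30 minutes before dilution. Colocalization on membranes should disappear, although much ConA signal may persist. ConA binding alone proves neither vesicle identity nor endoplasmic reticulum origin.
9. State double positives separately as a share of MitoLite positives and of ConA positives, because those totals can differ severalfold.

Support for this approach is narrow and lacks confirmation by another technique. The mechanism and the effect of reversing the order are unknown, so let your pilot decide whether it works for your material.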